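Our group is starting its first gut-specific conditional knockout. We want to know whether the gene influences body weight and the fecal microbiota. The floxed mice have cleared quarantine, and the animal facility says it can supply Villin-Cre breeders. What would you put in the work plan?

Prove that your driver removes the protein from essentially every crypt before you breed the cohort. Spared patches apparently can sustain a normal animal, and Villin-Cre lines vary. For Lsd1, expect healthy mosaics from Tg(Vil1-cre)20Syr, but complete loss, diarrhea and lagging weight from JAX 021504.

Ask the facility for the stock number, and favor the latter line. Breed Cre-positive fl/+ mice to fl/fl to obtain knockouts and Cre-negative fl/fl controls. From several knockouts, immunostain Swiss rolls covering duodenum, jejunum, ileum and colon, checking that stroma stays positive. PCR cannot show completeness. Work out the share of scored crypts that retain protein, per mouse and region. Expand if it is about zero, and replace the driver if patches persist. Record weights from two weeks old and repeat the scoring at harvest.

This advice comes from one gene, and experience elsewhere is mixed. Each floxed allele recombines differently, so test even the recommended line.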